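A cell biologist would naturally assume that complete medium is complete. Yet fly cells overproducing the signalling protein Hedgehog can run short of cholesterol, which they cannot make and which its maturation consumes. Precursor stays inside, and the protein appears harder to secrete than it is.

Similarly, mouse B cells briefly deprived of serum switch less often to making IgE antibody, although their stimuli remain. They are missing the serum's glucocorticoid hormones. The mechanisms differ, but in each case a background ingredient caps the performance being measured.

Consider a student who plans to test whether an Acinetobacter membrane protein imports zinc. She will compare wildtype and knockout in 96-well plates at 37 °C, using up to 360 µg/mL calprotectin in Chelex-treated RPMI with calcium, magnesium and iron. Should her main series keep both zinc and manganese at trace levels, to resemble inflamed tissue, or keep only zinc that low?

With two metals scarce, the one she is not studying may set the ceiling, as cholesterol does for Hedgehog. Calprotectin withdraws manganese along with zinc, much as removing serum also removes hormones. A wildtype starved of manganese gains little from its zinc importer, so the curves may converge and a real transporter be dismissed. Restoring everything would also fail, because the test depends on competition for zinc.

She should take the second option, with MnCl₂ at 25 µM final and no added zinc throughout the main series. Dividing 360 µg/mL by 24 gives 15 µM calprotectin, which binds one manganese per heterodimer and leaves about 10 µM over. Findings vary among laboratories, so she should also run neither metal, zinc alone and both, checking that the knockout lags with manganese alone and recovers with 25 µM zinc.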